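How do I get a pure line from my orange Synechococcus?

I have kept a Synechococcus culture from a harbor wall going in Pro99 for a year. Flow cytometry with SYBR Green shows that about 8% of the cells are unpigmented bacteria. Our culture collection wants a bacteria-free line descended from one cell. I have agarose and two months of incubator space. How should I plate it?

Best answer: Most people try pour plates, but the colonies often stay contaminated, probably because bacteria swim through soft agar. Yet lone Synechococcus cells often need bacterial support.

Embed live helpers, such as Alteromonas, at 100,000 cells/mL in 0.3% agarose medium. Overlay a 0.2 µm filter and immediately spot 10 µL drops containing about one cyanobacterium each. Dry the spots completely so contaminants cannot swim. The filter passes chemicals while keeping helpers underneath. After four to six weeks, colony counts matching the input support single-cell origin. Test each picked colony for bacteria.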